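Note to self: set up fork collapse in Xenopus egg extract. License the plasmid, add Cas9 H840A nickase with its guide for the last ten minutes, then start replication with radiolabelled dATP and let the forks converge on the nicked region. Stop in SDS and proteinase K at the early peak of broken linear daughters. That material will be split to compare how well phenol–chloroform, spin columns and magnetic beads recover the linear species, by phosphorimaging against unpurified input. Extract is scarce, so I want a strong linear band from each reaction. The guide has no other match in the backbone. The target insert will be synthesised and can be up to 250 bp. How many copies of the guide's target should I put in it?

A nick interrupts one parental strand, so converging forks should produce one broken, roughly full-length linear daughter and one circular sister. Extra nicks on that strand cannot raise this ceiling. They can only increase the fraction of plasmids that reach it.

The question is therefore how often a single site would fail. Cas9 tends to stay bound after cutting, which helps, but it has only ten minutes to find a target on DNA that is acquiring nucleosomes, and any nick it releases can be ligated by the extract. A plasmid that escapes uses extract and label to make two circles. Several sites give it several chances to carry a nick when the forks arrive.

Adding copies changes more than the odds of nicking, though. Targets in opposite orientations would nick both strands, risking replication-independent breaks or damage to both daughters. Pointing them all the same way removes that problem, and spacing them about 60 bp apart should keep neighbouring Cas9 molecules from crowding each other.

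Direct repeats also let resected ends anneal, which could drain the linear band. That would worry me in a repair time course, but you are stopping at the early peak, when I expect little repair to have finished. Breaks at different copies could vary the product length by up to about 200 bp, which should only slightly broaden a band of several kilobases.

Nor should those ragged ends bias the purification comparison. Every method receives the same proteinase-treated pool and is measured against the same input, and any short pieces released between nicks will run far from the band you quantify.

I would use four copies, all in the same orientation and each with its own PAM, separated by three different 40 bp spacers, for 212 bp in total. Sequence the insert in the plasmid preparation you will actually use, since repeats can be lost in bacteria. I am fairly confident this will give a strong band, though less sure how much it gains over one site.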